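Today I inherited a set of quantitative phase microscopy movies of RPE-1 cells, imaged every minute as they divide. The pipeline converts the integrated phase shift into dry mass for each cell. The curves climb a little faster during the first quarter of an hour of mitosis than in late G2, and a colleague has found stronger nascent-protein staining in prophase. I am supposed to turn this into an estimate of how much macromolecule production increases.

I first need new movies with mitotic swelling inhibited. Dry mass includes solutes, so swelling could steepen these curves even though protein staining rises too. I will compare vehicle with 10 µM EIPA, maintained from two hours before mitosis, verifying suppressed swelling and normal G2 growth because this control is little tested. I will also check translation in both arms with O-propargyl-puromycin. If it is unchanged, the inhibited mitotic-to-G2 ratio of mass-normalised slopes becomes my biosynthesis proxy, and any lost excess is swelling-associated. If translation falls, I cannot separate them.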